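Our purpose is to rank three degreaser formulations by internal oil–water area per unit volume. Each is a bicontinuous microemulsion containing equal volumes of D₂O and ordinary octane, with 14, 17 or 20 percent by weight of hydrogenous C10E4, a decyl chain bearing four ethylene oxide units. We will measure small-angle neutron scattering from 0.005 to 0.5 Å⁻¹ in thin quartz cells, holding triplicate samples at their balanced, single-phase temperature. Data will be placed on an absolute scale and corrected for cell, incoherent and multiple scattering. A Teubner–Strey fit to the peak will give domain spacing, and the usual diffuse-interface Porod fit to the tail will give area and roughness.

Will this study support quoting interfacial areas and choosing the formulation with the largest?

Nearly all the surfactant will sit at the interface, which tells me how far apart these samples should be. The loadings correspond to roughly 13, 16 and 19 percent by volume, less about one point dissolved in the octane. With a film about 11 Å thick, the areas should be near 110, 135 and 165 square metres per cubic centimetre. Neighbours therefore differ by around 20 percent.

Is there enough tail to fit? Those areas imply repeat distances of roughly 200 to 300 Å, putting the peak at 0.02 to 0.03 Å⁻¹. The Porod region should be established by 0.1 Å⁻¹, well within range, and roughness of a few ångströms will produce measurable damping by 0.2 Å⁻¹.

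The hydrogen background could swamp that signal. With a contrast near 6.8 × 10¹⁰ cm⁻², Porod's law gives about 4 cm⁻¹ at 0.1 Å⁻¹ and 0.25 cm⁻¹ at 0.2 Å⁻¹ before damping. The background is around 0.6 cm⁻¹, but the high-angle data should fix it to a few hundredths, leaving a usable window. Multiple scattering from the strong peak is already addressed by the thin cells and correction.

I also need to consider which surface the neutrons see. Hydrogenous surfactant resembles octane, so the contrast boundary lies among the hydrated headgroups, perhaps 5 Å from the film's middle. In a balanced microemulsion, mean curvature is near zero, so that displacement changes area only at second order. With curvature radii around 60 Å, the change is about one percent. Gradual headgroup hydration is absorbed mainly into the fitted width, and any residual bias should be similar across samples sharing the same film. Absolute calibration error, perhaps 5 to 10 percent, is likewise shared.

I am confident the study will support quoting areas at ordinary calibration accuracy and choosing the largest, most likely the 20 percent formulation. Go ahead as planned.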